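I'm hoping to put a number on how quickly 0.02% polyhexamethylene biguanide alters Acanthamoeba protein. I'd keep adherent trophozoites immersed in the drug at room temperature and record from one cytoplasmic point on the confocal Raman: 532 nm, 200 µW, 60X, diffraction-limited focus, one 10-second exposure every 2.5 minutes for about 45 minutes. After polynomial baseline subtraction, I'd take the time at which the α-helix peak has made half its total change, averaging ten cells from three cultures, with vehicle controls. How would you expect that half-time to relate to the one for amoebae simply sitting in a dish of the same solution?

The measured cell and the cell in the dish share the same drug, temperature and continuous immersion, so the main difference I see is the light. Vehicle controls would reveal damage from the laser alone, but that error wouldn't necessarily cancel, since a drug-injured cell could be more light-sensitive than a healthy one.

How much light is involved? Each exposure delivers 2 mJ, giving roughly 40 mJ over the run, with the shutter closed about 93% of the time. The focal intensity is high, roughly 100 kW/cm², but water and unpigmented cytoplasm absorb weakly at 532 nm, so I estimate heating well below a degree. Some cytochrome bleaching is possible, but PHMB doesn't absorb green light and shouldn't act as a photosensitiser. To shift the half-time appreciably, this modest exposure of a tiny volume would have to rival a membrane-disrupting dose bathing the entire cell. I think that unlikely.

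I also wonder about the cell rounding or leaking, which changes how much protein lies in the focus. That could contribute to the peak change, so I wouldn't equate it with unfolding, but those events happen on the same schedule in the dish.

I would therefore expect the two half-times to be about the same, within cell-to-cell variation and the 2.5-minute sampling interval. The number is a reasonable estimate for adherent trophozoites at room temperature, provided the trace levels off within 45 minutes. If most of the change precedes the second reading, I'd report an upper limit.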